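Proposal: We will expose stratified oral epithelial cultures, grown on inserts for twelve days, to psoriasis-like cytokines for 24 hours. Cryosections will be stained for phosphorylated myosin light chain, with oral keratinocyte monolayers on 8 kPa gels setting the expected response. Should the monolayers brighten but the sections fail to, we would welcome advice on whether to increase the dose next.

Review: The benchmark is one cell thick, whereas most cells in the test tissue are attached only to other cells. Changing what cells pull against may change even the sign of a response, regardless of stiffness.

In epidermal keratinocytes, these cytokines raise myosin phosphorylation in monolayers, soft gels included, but lower it after stratification, perhaps by weakening junctions and impairing differentiation. For oral tissue this is only a suspicion, but escalating the dose could mean discarding a real decrease as a failure.

Keep the dose, and first test the tissue for IL-8 or CCL20 induction. Map phospho-Ser19 and phospho-Thr18/Ser19 staining in untreated sections, then compare treated sections layer by layer. A true reversal should show lower staining despite chemokine induction. Do not let junction loss or nuclear YAP overrule it, since in epidermis both accompany falling myosin phosphorylation.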